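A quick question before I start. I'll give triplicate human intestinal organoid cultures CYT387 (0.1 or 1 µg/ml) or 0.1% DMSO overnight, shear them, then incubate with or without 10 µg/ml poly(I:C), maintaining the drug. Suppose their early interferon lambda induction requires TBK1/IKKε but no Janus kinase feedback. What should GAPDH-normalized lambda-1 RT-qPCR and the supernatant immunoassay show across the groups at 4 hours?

Let's start with what the drug hits. CYT387, or momelotinib, is known as a JAK1/2 inhibitor, but it also inhibits TBK1 and IKKε. We therefore expect it to act upstream of IRF3 even when Janus kinase feedback plays no part. Our doses are about 0.24 and 2.4 µM. With cellular ATP competing, the lower should inhibit modestly and the higher substantially.

Could overnight exposure simply damage the cells? To mimic strong inhibition, it would have to disable most of them, which is unlikely at these concentrations over one night. GAPDH normalization also largely corrects the RNA result for cell loss. Intact organoids and similar raw GAPDH Ct values would support that reading.

We should also ask whether four hours is enough for secretion. Protein lags behind RNA, so the lowest values may fall below detection, but that would compress the differences without reversing them.

We should therefore see low lambda-1 RNA and little or no protein in all groups without poly(I:C). Poly(I:C) with DMSO should give the strongest induction, 0.1 µg/ml a partial and possibly small reduction, and 1 µg/ml a marked reduction. Secreted protein should follow the same order wherever it is measurable.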